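How much can be broken before a measurement notices? A bacterial sensor kinase, an enzyme that relays signals, can lose much of its activity and still control a reporter gene fully. Its weak mutants pass as normal until the purified enzyme's rate is measured directly.

An elderly mouse's inner ear can emit almost youthful low-frequency sounds after losing many of the corresponding outer hair cells. Why is unsettled, though the survivors may suffice, and cell counts are needed to reveal the loss. In both cases, a normal output overstates what remains.

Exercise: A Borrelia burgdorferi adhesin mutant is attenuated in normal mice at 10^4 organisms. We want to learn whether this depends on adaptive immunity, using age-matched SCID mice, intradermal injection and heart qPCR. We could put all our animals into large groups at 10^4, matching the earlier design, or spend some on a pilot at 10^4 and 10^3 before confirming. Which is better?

Solution: The first option rests on one downstream outcome under permissive conditions, where reduced function may be enough for a full result. Heart burden stands where the reporter and the emissions stood. The mutant can equal its parent, probably because burdens approach an upper limit, and the gene would be misclassified as serving immune evasion. Larger groups cannot recover a difference that has disappeared.

Choose the pilot. Unlike enzyme rate or cell number, colonizing ability has to be measured through the outcome itself, so we make the challenge more demanding. Test both strains at both doses in SCID mice, and pick one where they separate while the parent infects reliably. Confirm with about ten fresh animals per group, including a complemented mutant. If neither dose separates them, report the range without claiming immune dependence.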